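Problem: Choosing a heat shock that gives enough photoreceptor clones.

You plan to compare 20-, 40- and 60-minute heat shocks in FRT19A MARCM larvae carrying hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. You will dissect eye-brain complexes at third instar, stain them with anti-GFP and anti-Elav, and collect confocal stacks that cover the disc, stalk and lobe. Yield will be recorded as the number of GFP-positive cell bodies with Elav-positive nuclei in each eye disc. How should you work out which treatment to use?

Most people would first count the labeled cells in each disc and compare the treatments directly, and that is the right approach here.

GFP can mislead in this genotype when the things being counted are axons in the optic stalk or brain. Bolwig's nerve, the larval optic nerve, stains with anti-GFP despite Tub-Gal80, so a tally of green projections can gain one false entry per lobe. Your measure, however, is cell bodies in the eye disc. The nerve crosses the disc but has no cell bodies there, and it therefore contributes nothing to your total.

Work through each stack and mark every Elav-positive nucleus in the disc that is enclosed by its own GFP-positive membrane. Mark each cell once, even if it spans several optical sections. Record a total for each disc, and average the two discs when both come from one larva. Plot those values against the length of the heat shock, and choose the shortest treatment that gives as many labeled photoreceptors as your experiment needs.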